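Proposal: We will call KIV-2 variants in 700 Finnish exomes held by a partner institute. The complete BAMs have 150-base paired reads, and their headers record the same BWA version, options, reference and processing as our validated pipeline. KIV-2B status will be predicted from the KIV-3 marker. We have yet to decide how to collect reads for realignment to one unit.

Review: The marker's uncertain performance outside Europeans is no obstacle in a Finnish cohort. Inherited alignments are the other natural concern, since whatever first sorts the data constrains every later step. A different mapping pipeline can redistribute reads between KIV-2 and its neighbours, causing false and missed calls that single-unit realignment cannot correct.

That problem needs an upstream difference, and these headers confirm an identical pipeline. Remapping would simply repeat the validated procedure that has already been performed.

Extract directly from the partner's BAMs, using strict repeat boundaries and retaining multimapping reads. Take the whole repeat for predicted KIV-2B carriers, omit that unit's first-exon region for everyone else, and then realign and call as usual.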